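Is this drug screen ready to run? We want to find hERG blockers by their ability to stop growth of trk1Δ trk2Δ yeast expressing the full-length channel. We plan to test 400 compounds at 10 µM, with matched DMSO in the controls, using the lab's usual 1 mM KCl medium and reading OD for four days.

**Best answer:** Not yet, because you are trusting a house setting to draw a signal from a different target. Settings that serve strong targets can leave feeble ones at baseline. For instance, an antibody stain that readily finds tumour cells full of cytokeratin misses most of those with only a little.

Your faint target is hERG, a poor route for potassium uptake, probably because yeast's membrane voltage seldom lets it open. If untreated cells cannot grow, a blocker has nothing to stop, and you will miss it.

hERG rescue can require about 5–10 mM KCl, with none at 1 mM. Reports are mixed, so run a drug-free pilot first. Compare hERG with empty vector at 1, 2, 5, 7.5, 10, 15, 20 and 30 mM in your actual medium, DMSO included. Retest eventual hits at 100 mM to expose general toxicity, but run the screen where hERG grows reproducibly and empty vector is just short of growing.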